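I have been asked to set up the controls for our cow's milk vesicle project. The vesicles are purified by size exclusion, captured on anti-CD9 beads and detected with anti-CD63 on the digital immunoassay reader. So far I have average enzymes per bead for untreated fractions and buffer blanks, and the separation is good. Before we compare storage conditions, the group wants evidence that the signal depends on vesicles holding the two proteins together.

The usual move would be to lyse an aliquot with Tween-20 and expect the signal to vanish, but a bead registers anything carrying both proteins, including a scrap of membrane. Mild disruption probably turns one vesicle into several countable pieces. At up to 15%, Tween-20 can raise the reading, perhaps nearly threefold, and I could end up rejecting a good assay. I need pieces that rarely carry both markers, and extended sonication is the better-supported way to get there.

Here is my plan.

1. I will split one preparation into matched aliquots and add no detergent.
2. I will sonicate for about 20 minutes, keeping the tube cool to limit protein damage. The duration matters most, because a brief burst may leave plenty of detectable fragments.
3. Since sonicators differ, my first run will cover 0, 5, 10, 20 and 30 minutes.
4. I will assay equal vesicle inputs beside a blank. From average enzymes per bead, the remaining fraction is (treated − blank)/(untreated − blank).
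5. I will adopt the shortest time at which the signal levels off near the blank.
6. If material allows, I will run single-protein assays for CD9 and CD63 to confirm that both survive. Damaged epitopes would also erase the paired signal, which would tell me nothing about vesicles. These assays should stay positive, since breaking membranes does not remove the proteins.

The evidence behind this is narrow. It concerns purified plasma vesicles and one antibody pair, and the fragments are inferred rather than seen. Milk vesicles may behave differently, so my own time course will decide the setting. Nor can I assume anything about Triton X-100, which would need its own test.

If the paired signal settles near background while both antigens remain measurable, I will write that treatment into our protocol as the negative control.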